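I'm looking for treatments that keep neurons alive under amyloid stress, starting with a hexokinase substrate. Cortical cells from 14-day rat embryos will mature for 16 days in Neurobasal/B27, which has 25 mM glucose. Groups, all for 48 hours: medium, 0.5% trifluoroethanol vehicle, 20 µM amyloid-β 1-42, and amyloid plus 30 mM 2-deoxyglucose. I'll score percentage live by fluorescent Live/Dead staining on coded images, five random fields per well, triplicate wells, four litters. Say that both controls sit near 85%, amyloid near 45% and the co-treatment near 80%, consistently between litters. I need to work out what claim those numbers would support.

My co-treatment differs from amyloid alone by everything 2-deoxyglucose does, and I have no group receiving it by itself. At 30 mM against 25 mM glucose, it should partly inhibit glycolysis. Could that fake a rescue? Toxicity would lower survival, working against my result. A general survival benefit has little room: even raising baseline from 85% to 100%, with amyloid still killing the same proportion, would give only about 53%, well short of 80%.

I also wonder whether dead cells detach more in one group, inflating its percentage live. To turn 45% into 80%, about four-fifths of the dead cells would have to vanish selectively. That seems unlikely with identical handling, and live counts per field in my existing images would reveal it.

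The added sugar also contributes roughly 30 mOsm. That modest rise is an unlikely source of near-complete rescue, though a mannitol control would test it.

These numbers would support saying that 30 mM 2-deoxyglucose largely prevents amyloid-β-induced death in these cortical cultures over 48 hours, recovering about 35 of the 40 points lost, as judged by Live/Dead staining. They would not establish that hexokinase mediates the protection, or that the surviving neurons function normally.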